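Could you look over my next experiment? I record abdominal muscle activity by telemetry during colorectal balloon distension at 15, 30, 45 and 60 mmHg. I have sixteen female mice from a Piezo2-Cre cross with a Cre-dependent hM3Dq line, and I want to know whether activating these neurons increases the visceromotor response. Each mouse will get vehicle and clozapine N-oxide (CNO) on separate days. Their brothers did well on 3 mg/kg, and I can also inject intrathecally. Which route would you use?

Replace this cohort with Piezo2-Cre mice that carry no hM3Dq allele, and deliver the receptor through the colon. Your planned dose could kill your current females, whatever their brothers tolerated. Breathing can become labored above roughly 0.01 mg/kg, and spinal injection causes the same trouble. Changing the recording instrument or adding virus to these mice will not remove that danger.

For the new animals, mix about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry with 20 µL of saline. Place four injections in a 1 cm stretch of colonic muscle, around 3 cm from the anus. After two months, run your crossover in randomized order with 2 mg/kg CNO intraperitoneally, observing respiration closely. Take baselines and retest within two hours, refining the interval in a pilot. Afterward, look for label in T13–L2 and L6 ganglia, with none in L4.

Please enroll males too, and test whether the treatment effect differs by sex. They will show that the preparation works if females stay unchanged. That possibility rests on limited pressure-recording evidence, so your balloon responses may differ.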